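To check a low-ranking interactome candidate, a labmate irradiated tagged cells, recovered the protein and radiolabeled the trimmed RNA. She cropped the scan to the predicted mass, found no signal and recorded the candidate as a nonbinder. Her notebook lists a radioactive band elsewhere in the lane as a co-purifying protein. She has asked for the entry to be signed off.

Overlay the uncropped scan on a long tag exposure of the same membrane. The supposed contaminant may coincide with a minor form of the candidate that binds RNA well. If it does, and untagged cells lack both signals, normalize each species' background-corrected label to its own unsaturated tag intensity. Call it a subpopulation only when the label requires UV and lysate incubation and inhibitor tests exclude cleavage, especially for a faster band. Mere presence in unirradiated samples cannot settle that. Remove "nonbinder" regardless, because inefficient labeling can leave an RNA-bound main band blank.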